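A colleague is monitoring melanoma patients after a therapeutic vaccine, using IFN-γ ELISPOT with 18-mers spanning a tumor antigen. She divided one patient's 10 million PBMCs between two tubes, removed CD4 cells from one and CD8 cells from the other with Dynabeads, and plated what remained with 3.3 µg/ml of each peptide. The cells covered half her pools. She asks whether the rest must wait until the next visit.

CD8 cells still attached to beads respond to 18-mers about as well as CD4-depleted PBMCs do, even without added presenting cells. Her discarded cells could therefore have doubled her coverage. Next time, she should put the entire sample through anti-CD8 beads, testing the captured cells at 3.3 µg/ml per peptide and the uncaptured CD4 fraction at 0.33 µg/ml.

Her shared dose may have cost about two-thirds of the CD4 spots, as selecting CD4 cells on beads also could. Both estimates are tentative, so she should titrate and compare against her depletion protocol in responsive patients.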